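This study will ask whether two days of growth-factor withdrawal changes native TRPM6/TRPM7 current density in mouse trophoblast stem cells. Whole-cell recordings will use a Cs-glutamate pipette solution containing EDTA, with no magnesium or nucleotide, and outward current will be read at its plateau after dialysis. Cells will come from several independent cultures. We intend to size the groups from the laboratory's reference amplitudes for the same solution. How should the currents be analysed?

We will compare the plateau current densities directly, with no allowance for MgATP. Such an allowance matters when the pipette supplies millimolar MgATP. Native TRPM6 protects the current in these cells only partly, so assuming the insensitivity of heteromers overexpressed in HEK 293 cells can overstate it about threefold at 5 mM. Our pipette supplies neither magnesium nor nucleotide, and the cell's own MgATP washes out during dialysis. Whatever explains the difference between native and overexpressed channels, it does not alter this analysis.

1. We will choose the smallest change worth detecting and calculate group sizes from the reference mean and variability, allowing for clustering by culture. Those values come from the same solution and need no scaling.
2. Each culture will be split between maintenance and withdrawal. We will alternate the two conditions on each recording day, using the same batches of solution.
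3. Limits for seal quality and series resistance will be fixed beforehand. An analyst unaware of the condition will apply them and list the exclusions for each group.
4. We will plot outward current at +80 mV against time to confirm that it has reached a plateau, then average the last few ramps of that plateau.
5. Leak will be handled identically in both groups. Each current will be divided by the cell's capacitance, since withdrawal may change cell size.
6. We will fit a mixed model with condition as a fixed effect, and with culture and dish as random effects. Densities will be log-transformed if their spread grows with the mean.
7. The report will show every cell, the culture means, and the estimated effect with its 95% confidence interval.

We will describe the outcome as current density under Mg2+-free, nucleotide-free conditions, and proceed with the group sizes calculated from the reference data.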